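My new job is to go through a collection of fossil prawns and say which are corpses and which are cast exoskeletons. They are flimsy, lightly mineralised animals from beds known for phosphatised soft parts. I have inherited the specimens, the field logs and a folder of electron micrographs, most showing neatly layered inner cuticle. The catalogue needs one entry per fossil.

Those micrographs cannot decide this for me. Reading layered endocuticle as a corpse is a habit borrowed from lobsters, and flimsy prawns can shed with the finest inner layers intact. The frequency is poorly known, but I cannot even write "probably" on that basis.

What I need is muscle. I will first make sure that similar fossils from these beds regularly have it, since otherwise its absence proves nothing. Then I will search each body in ordinary light and 365 nm ultraviolet, remembering that shell glows too. For empty-looking ones, I will take spectra at several roughly one-square-millimetre spots through a 410 nm long-pass filter, scale each to its maximum and compare with local muscle and cuticle.

Finding muscle gives me a carcass. A well-exposed body confirmed empty gives me a moult, especially if the carapace has gone while sternum, limbs and pleon hold together. For that last clue, the logs must show calm water and fast covering. I will mark everything else indeterminate and note my reasons throughout.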